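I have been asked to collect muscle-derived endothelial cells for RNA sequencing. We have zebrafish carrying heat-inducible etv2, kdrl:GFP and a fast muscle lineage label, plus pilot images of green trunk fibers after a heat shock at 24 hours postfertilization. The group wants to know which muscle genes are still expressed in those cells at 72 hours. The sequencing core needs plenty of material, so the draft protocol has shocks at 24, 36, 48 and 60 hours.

First I must cut the default to one shock, because the draft could leave me nothing to sequence. Etv2 normally acts briefly, and driving it repeatedly can erase the response, even though kdrl is its target. I should expect plenty of ectopic GFP from one pulse and almost none from four. Any green cells I then sorted would probably be remnants of native vessels.

Before booking the sorter, I will split a clutch into one, two and four shocks, each 30 minutes at 38.5°C, starting at 24 hours and spaced 12 hours apart. Each group gets equally heated siblings without inducible etv2. At 72 hours I will count lineage-labeled green cells and check for dim intersomitic vessels and cardiac edema. The evidence on repeated pulses is only qualitative, so these counts will set my embryo numbers. Extra material should come from extra clutches.

If we follow up in cultured human cells, I will choose the schedule afresh. They can convert under several days of continuous ETV2, which I would test with and without withdrawal.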